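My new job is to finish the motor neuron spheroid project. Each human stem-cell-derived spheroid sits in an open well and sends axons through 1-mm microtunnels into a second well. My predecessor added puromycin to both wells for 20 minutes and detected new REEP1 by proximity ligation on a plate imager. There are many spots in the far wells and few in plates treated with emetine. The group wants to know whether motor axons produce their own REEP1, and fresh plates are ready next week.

I need to put puromycin in the axon well alone, and then show that the spheroid stayed unlabelled. Everything else rests on that. A labelled spheroid will mean that the wells were not isolated and that unit cannot be used.

The tunnels look reassuringly long, but 1,000 µm in 1,200 seconds is less than 1 µm/s, an ordinary speed for fast transport. A whole ball of cell bodies would need to export very little of its output to account for some of those spots. Free puromycin might travel too. Emetine across the plate stops synthesis at both ends, so the old images show new REEP1 in axons without telling me where it came from.

Next I need the reverse arrangement in neighbouring units, with only the spheroid receiving puromycin. I will image both wells, using the spheroid to confirm labelling and the axons to see how much signal crosses. Little is known about how this varies between proteins, or how it happens, so I cannot borrow a number.

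For background, I will pretreat the axon well with anisomycin before labelling it. For specificity, another set gets REEP1 siRNA in that well only, about 24 hours ahead, which should reduce the spots. Whichever well is being treated must have the lower fluid level, so that flow runs towards it. All pulses will be equal, with fixative ready as they end.

The imager should report spots per tubulin-positive area in a fixed band beyond the tunnels, over independent differentiations. I will call axon-well labelling A, spheroid labelling S and background B. A above B with a blank spheroid supports local production, and A above S makes it more convincing. I will use (S − B)/(A − B) to gauge crossover, and retry with less time if it is high. S must not be deducted from A, where the spheroid had no label. Finally, released chains can drift, so I won't treat the spots as a map of ribosomes.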